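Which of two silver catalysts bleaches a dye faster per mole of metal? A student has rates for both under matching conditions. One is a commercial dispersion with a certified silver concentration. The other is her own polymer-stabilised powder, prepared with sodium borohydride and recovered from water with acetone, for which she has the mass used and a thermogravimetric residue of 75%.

The customary calculation counts the residue as silver, overlooking sodium borate that forms from borohydride, precipitates with acetone and withstands heating.

If w is the powder's silver fraction and b its dehydrated salt fraction, then w = 0.75 − b. For m grams of powder, activity per mole is rate × 107.87/(mw). Substituting 0.75 for w multiplies the true activity by w/0.75, understating it whenever salt remains and possibly reversing the ranking.

She should measure w by nitric acid digestion and atomic absorption, then compare the catalysts.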